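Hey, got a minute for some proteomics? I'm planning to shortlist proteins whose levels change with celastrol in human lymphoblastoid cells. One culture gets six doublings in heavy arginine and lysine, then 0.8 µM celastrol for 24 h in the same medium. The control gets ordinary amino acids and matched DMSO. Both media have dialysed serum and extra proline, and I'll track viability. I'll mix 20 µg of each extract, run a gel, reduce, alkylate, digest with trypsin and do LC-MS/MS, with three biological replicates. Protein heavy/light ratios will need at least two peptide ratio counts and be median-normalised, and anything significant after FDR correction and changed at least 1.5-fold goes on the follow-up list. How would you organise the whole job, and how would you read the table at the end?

I'd run it as planned and read the hits as proteins whose relative abundance changes after 24 hours of celastrol. A normalised heavy/light ratio of at least 1.5 means up, and about 0.67 or below means down, provided it passes your FDR cutoff.

Grow three independent culture pairs, confirm incorporation on a small heavy-only aliquot, then treat and record viability at harvest. Wash off the serum, lyse, assay protein and mix 20 µg of each extract. Slice the gel lanes consistently, reduce, alkylate, digest and run LC-MS/MS. Search at 1% identification FDR, remove decoys and contaminants, and apply your two-count minimum. Median-centre the log2 ratios within each replicate, test them against zero with a moderated t-test, and apply Benjamini-Hochberg correction.

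Could the labelling or measurement itself create a hit? Six doublings leave at most about 1.6% of the original light protein, which lowers an unchanged ratio by roughly 3%, and normalisation largely removes that. Dialysed serum keeps out light amino acids, and extra proline suppresses arginine conversion. Once mixed, both forms share the same digestion losses and ionisation conditions, while replication handles the occasional noisy peptide. What remains is small beside a 1.5-fold change.

In the final table, show each protein's replicate ratios, ratio counts, mean fold change and adjusted p-value, with viability reported alongside. Rank the passing proteins by effect size, group them by pathway, and start follow-up with the strongest, most consistent changes.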